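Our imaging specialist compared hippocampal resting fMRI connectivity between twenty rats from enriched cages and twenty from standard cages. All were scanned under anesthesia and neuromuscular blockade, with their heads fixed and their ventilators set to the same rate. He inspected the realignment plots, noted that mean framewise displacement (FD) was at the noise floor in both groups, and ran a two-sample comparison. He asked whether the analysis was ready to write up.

Similar mean FD can mislead when subjects are free to move in different ways. One group may jerk occasionally while another jitters, and the average conceals a difference that can reach the connectivity estimates. These rats, however, were paralyzed and fixed in place, with breathing paced identically. Housing could not have given them different habits of moving in the scanner, and their traces contain little beyond measurement noise. Covariates describing the shape of those traces would spend degrees of freedom for no purpose. His ordinary analysis is appropriate, so I reviewed it in the ordinary order.

First, confirm from the images and logs that each scan was technically sound, and apply the planned exclusion rules without reference to housing. Check that anesthetic dose, temperature and carbon dioxide stayed within protocol, and that the groups were interleaved across scanning days.

Second, process every animal identically, with the same realignment, template registration, nuisance regression and temporal filter. Inspect the registration around the hippocampus.

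Third, extract the average time series from each prespecified region, correlate the pairs of interest, and convert each correlation with Fisher's transformation, z = atanh(r). Average over runs so that each rat contributes one value per connection.

Fourth, compare the groups. Because housing is assigned by cage, cage mates should be handled with a random cage effect, or by running the two-sample test on cage averages. Control the false discovery rate across connections.

Finally, report each difference with its confidence interval, list mean FD as a quality measure, and state that the findings apply to anesthetized animals.

I told him that once these routine points were confirmed he could write it up, with no further motion modeling.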